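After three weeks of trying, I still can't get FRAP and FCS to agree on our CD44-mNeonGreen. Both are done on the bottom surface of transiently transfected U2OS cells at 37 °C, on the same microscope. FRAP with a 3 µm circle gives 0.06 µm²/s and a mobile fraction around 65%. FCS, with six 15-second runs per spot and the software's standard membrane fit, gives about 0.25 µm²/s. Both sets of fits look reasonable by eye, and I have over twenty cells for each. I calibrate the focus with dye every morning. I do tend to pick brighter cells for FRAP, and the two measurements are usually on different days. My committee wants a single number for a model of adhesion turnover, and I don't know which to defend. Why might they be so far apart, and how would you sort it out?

Both numbers may be right, because the methods see different things. FCS follows molecules crossing about half a micron in tens of milliseconds, while slow or anchored ones bleach or go unnoticed. FRAP measures transport over microns and tens of seconds, including time spent bound or corralled. CD44 binds both the cortex, through ERM proteins, and hyaluronan, so a fourfold gap is plausible.

Four things could be widening it:

- Brighter cells may behave differently, through clustering or saturation of binding sites. Plot D against brightness in your existing data first.
- The FCS focus reaches into the cell, so CD44 on intracellular membranes may add a decay near 1 ms, inflating D if your fit has only one diffusion term. Refit with slow 2D plus fast 3D diffusion, multiplied by a microsecond blinking term, and compare weighted residuals. If a fast term is needed, check that it isn't blinking: its time should lengthen with a doubled pinhole diameter, and its fraction rise as you focus into the cytoplasm. Compare only the slow coefficient with FRAP.
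- Bleaching during FCS shortens apparent transit times. Look for falling counts over the six runs, and repeat at half and quarter power. If D drops, use the power where it levels off.
- The FRAP analysis may be biased. Measure the radius from the first postbleach frame, since an underestimate lowers D, and check that radius and diameter haven't been swapped, which alone gives a factor of four. Correct for imaging bleaching and record for about five minutes, because slow exchange can look immobile.

Then spend one day doing FCS followed by FRAP at the same site in ten moderately dim cells. Add FRAP with circles of about 2, 3 and 5 µm. If the gap closes, it was selection or technique. If it remains and recovery time scales with radius squared, FRAP is giving you an effective long-range diffusion coefficient. If recovery barely depends on size, it reflects unbinding, and you should fit an off-rate instead.

For the committee, choose according to the model. If it treats binding explicitly, use the low-power FCS value (the slow component, if you need two) for mobile CD44, since the FRAP value would count binding twice. If it has just one transport term for supplying micron-sized adhesions, I'd defend 0.06 µm²/s, subject to those checks, and state alongside it that about 35% does not exchange within your recording time.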